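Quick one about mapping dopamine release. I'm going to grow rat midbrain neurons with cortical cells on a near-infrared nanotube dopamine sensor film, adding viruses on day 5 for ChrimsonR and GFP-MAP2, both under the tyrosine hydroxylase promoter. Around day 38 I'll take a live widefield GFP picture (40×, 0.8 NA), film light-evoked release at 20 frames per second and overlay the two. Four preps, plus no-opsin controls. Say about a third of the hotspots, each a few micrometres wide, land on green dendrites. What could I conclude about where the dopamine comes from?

The overlay depends on what your green picture leaves out. GFP-MAP2 marks mainly somata and dendrites, whereas ChrimsonR will drive release from the whole neuron, including its largely unlabelled axon. By day 38, dopamine axons should have branched extensively, and in culture they commonly cross dendrites and run along them. An axonal varicosity on a green dendrite would produce just the hotspot you would score as dendritic.

Your optics cannot separate those cases. Lateral resolution is roughly 0.4 micrometres for GFP and approaching a micrometre in the near infrared, and dopamine diffuses several micrometres within one 50 ms frame. Fitting the earliest frame improves localisation, but cannot distinguish two touching processes. The no-opsin controls show that the signal depends on opsin stimulation, without identifying the compartment.

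Could hidden axons account for as much as a third? Quite plausibly. If dendrites plus a margin of a few micrometres cover 20 to 30% of the field, chance alone gets you close. Shifting the dendrite mask would estimate that baseline, but even an excess over chance could reflect axons following dendrites. Dopamine neurons can release from dendrites, so some of these sites may be real, while some dendrites in neurons expressing only the opsin will be invisible.

You could conclude that about a third of evoked hotspots lie near labelled dendrites, and that the rest are probably mostly axonal. You could not conclude that a third, or indeed any particular one, come from dendrites. To assign them, add a cell-filling or axonal marker, or fix and register the same fields after staining for tyrosine hydroxylase, MAP2 and an axonal marker such as tau. Image these at confocal resolution or better, and count as dendritic only hotspots centred on dendritic stretches with no dopaminergic axon within a few micrometres. Sparser dopamine neurons will make such stretches easier to find.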